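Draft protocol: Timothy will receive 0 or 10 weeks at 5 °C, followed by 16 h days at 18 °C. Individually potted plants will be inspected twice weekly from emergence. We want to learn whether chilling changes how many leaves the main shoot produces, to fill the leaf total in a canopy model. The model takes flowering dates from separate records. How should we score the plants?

Comments: Losing track of withered leaves is no concern with such frequent visits.

Counting leaves after chilling resembles a cereal test in which one trait speaks for another. That misleads when the two come apart, and in timothy the count often stays level while cold greatly hastens heading. It may do so here. But the error requires a conclusion about flowering, and this model wants the leaf total itself. An unchanged total would be a correct answer, so ordinary counting will do.

1. Tag each main shoot.
2. Mark and number new leaves at every visit until production stops.
3. Compare the treatments, and enter their means in the model.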